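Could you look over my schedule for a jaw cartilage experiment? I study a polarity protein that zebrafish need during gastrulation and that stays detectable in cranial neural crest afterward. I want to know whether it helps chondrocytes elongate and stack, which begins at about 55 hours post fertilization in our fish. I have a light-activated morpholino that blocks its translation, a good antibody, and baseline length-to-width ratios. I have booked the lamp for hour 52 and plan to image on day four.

Move your booking to about hour 33, which is stacking onset minus 22 hours. Uncaging only stops new synthesis, and the protein those cells already hold may take most of a day to run down. With three hours' notice, they could stack normally even if they depend on it.

Try hours 27, 33, 39 and 45, then use the latest that clearly changes cell shape while leaving the cartilage condensations intact. My estimate comes from sparse evidence in photoreceptors, so use your antibody at hour 55 before believing a normal jaw.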